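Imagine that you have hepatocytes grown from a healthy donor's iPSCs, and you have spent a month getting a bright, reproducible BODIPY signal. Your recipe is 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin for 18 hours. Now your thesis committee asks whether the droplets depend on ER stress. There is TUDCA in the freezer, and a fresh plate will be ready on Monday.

Most people would add TUDCA to that recipe, but so much palmitate can completely hide a rescue that is visible at lower loads. Much of that lipid forms without thapsigargin. Instead, keep the oleate and test 0, 50, 100 and 200 µM palmitate. At each level, measure lipid per cell with fatty acids alone (F), with thapsigargin (S), and with thapsigargin after 500 µM TUDCA (R). The stressor's share is (S − F)/S. Judge rescue, (S − R)/(S − F), at the lowest load where S clearly exceeds F in your cells.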